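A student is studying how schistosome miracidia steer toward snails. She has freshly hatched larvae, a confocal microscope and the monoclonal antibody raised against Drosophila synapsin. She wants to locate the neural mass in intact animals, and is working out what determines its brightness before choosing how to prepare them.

Fix for 2 hours in 4% formaldehyde, then permeabilize for 20 minutes in 1% SDS in PBS, without protease.

Fluorescence requires an epitope that both survives and is reached, so brightness scales roughly as surviving epitope multiplied by the fraction accessible. Proteinase K can improve access, but probably destroys the synapsin epitope. As survival approaches zero, no gain in access compensates. Either failure looks dim, so dimness alone cannot justify digestion. It follows that access should come from detergent. This recipe works in miracidia, though the evidence is qualitative, and a digested aliquot provides a check.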